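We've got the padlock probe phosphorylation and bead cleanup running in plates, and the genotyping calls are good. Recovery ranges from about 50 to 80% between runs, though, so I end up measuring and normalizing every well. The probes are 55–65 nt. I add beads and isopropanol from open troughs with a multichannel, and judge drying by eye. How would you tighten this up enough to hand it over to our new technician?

I'd fix the isopropanol handling first. At 7.5% PEG, binding of probes this short falls steeply below about 41% isopropanol, where losing three percentage points can halve recovery of the shortest ones. Isopropanol both evaporates from troughs and drips from tips. Bead settling and variable drying are the next suspects, and one written protocol can cover all three.

1. Fix the volumes. Bring everything to room temperature, and seal and spin the kinase plate so that sample volumes match.
2. Find a forgiving isopropanol concentration. Test pooled probe in triplicate with your current recipe and at 44, 48 and 51%, then choose a setting where recovery has levelled off with your beads. Hold final PEG at 7.5% by keeping beads (20% PEG stock) at 37.5% of the total volume. For 48%, a 20 µL sample takes 52 µL beads and 66 µL isopropanol.
3. Pour just before dispensing. Vortex the beads for 30 seconds, remix every few columns, cover the troughs and discard leftover isopropanol. Pre-wet tips three times to limit dripping.
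4. Time the binding. Mix ten times, cover for ten minutes, then allow five minutes on the magnet, or longer if your plates need it to clear.
5. Wash twice for 30 seconds with fresh 80–85% ethanol, choosing one concentration and staying on the magnet.
6. Dry by timer. Remove the last droplets with a 10 µL multichannel and start with two minutes, keeping the same column order and pace throughout.
7. Elute in a fixed volume, with ten mixes and a five-minute incubation.

Have the technician run three plates with the same control probe in the first, middle and last columns. Use a 55-mer, since it will show a drop in isopropanol first. A decline in dispensing order suggests evaporation, settling or timing, a weak row suggests a pipette channel, and a whole-plate shift suggests reagents. Measure with an ssDNA dye, since residual ATP inflates A260. Once recovery holds within about 10% of target and calls agree without normalization, measure only the controls.

It's also worth trying heat-inactivated kinase reaction (65°C, 20 minutes) diluted straight into the ligation. Padlock ligations often tolerate this, and if the calls hold, you can drop the cleanup altogether.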